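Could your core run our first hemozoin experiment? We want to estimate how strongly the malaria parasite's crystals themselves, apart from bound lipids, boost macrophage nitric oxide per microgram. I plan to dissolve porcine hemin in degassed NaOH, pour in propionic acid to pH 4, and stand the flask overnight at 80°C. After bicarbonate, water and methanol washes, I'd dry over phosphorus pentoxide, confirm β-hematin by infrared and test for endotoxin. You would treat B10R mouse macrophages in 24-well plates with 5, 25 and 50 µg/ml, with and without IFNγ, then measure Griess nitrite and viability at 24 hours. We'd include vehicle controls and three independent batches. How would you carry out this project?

Let's follow the material from flask to well. Starting from hemin avoids parasite lipids and DNA. Leftover heme could induce heme oxygenase, and propionate can dampen macrophage responses, but thorough bicarbonate and water washes should remove both. Methanol leaves on drying, and endotoxin, which would synergize with IFNγ, is already being tested.

The acid does more than set the pH, because it also determines how fast heme leaves solution. If we pour it in, we risk crashing out amorphous aggregates, which overnight heating may convert only partly, or into small, poorly ordered crystals. Infrared bands near 1660 and 1210 cm⁻¹ would show the iron-carboxylate linkage but say little about crystal size or long-range order. Macrophages encounter surfaces and engulf particles, so a microgram of that solid could behave quite differently from a microgram of the parasite's regular, submicron crystals. Three batches could all share the same bias, and drying may add clumps.

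The pigment also absorbs at 540 nm, where we read the Griess product. Carryover would rise with dose and resemble nitrite, and vehicle wells would not reveal it. Most crystals should settle or be engulfed, but a little could matter against the weak signal expected without IFNγ. Pigment could similarly distort an optical viability reading.

I would run your cell design with two changes. First, we would make crystal quality a condition of dosing, adding the acid dropwise with stirring and accepting batches only when powder diffraction and electron microscopy show well-ordered, dispersible crystals of roughly parasite dimensions. Second, we would control pigment interference by spinning supernatants before the Griess reaction and including pigment-matched blanks in both readouts. I am fairly confident that infrared alone leaves a real risk of unrepresentative potency, though I cannot predict the direction of the error.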